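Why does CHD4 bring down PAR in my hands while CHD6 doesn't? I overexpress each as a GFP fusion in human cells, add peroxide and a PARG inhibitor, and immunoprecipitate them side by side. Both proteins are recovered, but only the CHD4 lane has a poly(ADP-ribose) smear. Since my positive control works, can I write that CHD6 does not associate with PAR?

Not yet, because the two lysates probably contain very different amounts of PAR. Cells overexpressing CHD4 still induce it, whereas extra CHD6 strongly suppresses it. Your inhibitor slows degradation but cannot make up for missing synthesis.

Check whole lysates first. Compare each fusion with GFP alone after one hour of 5 µM PARG inhibitor, plus or minus 1 mM peroxide. If PAR collapses with CHD6, give both proteins the same external supply:

1. Make extracts from untreated cells expressing each construct, including protease, PARP and PARG inhibitors.
2. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, or free biotin, for 30 minutes at 4°C. Quench for 15 minutes in 80 µM biotin and wash twice.
3. Rotate 5 µL of packed beads with 2 mg of extract for two hours at 4°C.
4. Wash up to five times, elute in hot SDS buffer, and probe inputs and eluates for GFP.

CHD4 should bind only the PAR beads, and GFP should bind neither. If CHD6 follows CHD4, it associates, although showing direct binding takes purified protein.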